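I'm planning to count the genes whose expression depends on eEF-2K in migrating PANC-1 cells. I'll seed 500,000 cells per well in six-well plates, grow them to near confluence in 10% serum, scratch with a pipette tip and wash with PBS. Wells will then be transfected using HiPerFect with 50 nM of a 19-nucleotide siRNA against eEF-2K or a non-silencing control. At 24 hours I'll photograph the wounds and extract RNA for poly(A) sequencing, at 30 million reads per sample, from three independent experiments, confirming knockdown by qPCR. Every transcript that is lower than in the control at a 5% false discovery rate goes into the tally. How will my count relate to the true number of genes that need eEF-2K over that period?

An siRNA also behaves like a microRNA. Nucleotides 2–8 of its guide strand can pair with the 3′ untranslated regions of unrelated transcripts and lower their abundance. Would that be enough to affect your tally? At 50 nM, it commonly means tens to hundreds of modestly repressed transcripts within 24 hours, and your sequencing can detect many of them. Some could also alter migration, producing further expression changes.

The non-silencing control has a different seed, so it does not cancel these effects, and qPCR confirms only that the intended target fell. The 5% false discovery rate offers no protection either, because these are real changes that will recur in every replicate. Meanwhile, residual eEF-2K protein at 24 hours will hide some true dependencies.

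Use at least two further siRNAs with different seeds, ideally at lower doses, and count shared changes that siRNA-resistant eEF-2K reverses. As designed, your count will probably overestimate the genes responding to eEF-2K loss, and off-target transcripts could make up most of it.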